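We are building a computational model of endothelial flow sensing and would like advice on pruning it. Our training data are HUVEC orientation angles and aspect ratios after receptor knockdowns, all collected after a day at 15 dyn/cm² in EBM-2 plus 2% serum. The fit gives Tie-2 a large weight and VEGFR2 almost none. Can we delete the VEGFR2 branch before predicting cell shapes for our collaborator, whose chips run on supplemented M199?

Shape data like yours arise from a knockdown acting in a particular basal medium. In low-serum EBM-2, VEGFR2 is phosphorylated by shear yet unnecessary for alignment or elongation. In M199, with or without supplements, both depend on it. Tie-2 matters in each. Pruning would therefore risk wrong predictions for those chips.

Keep the branch for now. Because the supporting evidence is thin, collect control and VEGFR2 knockdown data in both bases at identical serum, shear and donor. Fit shape against medium, knockdown and their interaction, and give VEGFR2 medium-specific weights if the interaction holds.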